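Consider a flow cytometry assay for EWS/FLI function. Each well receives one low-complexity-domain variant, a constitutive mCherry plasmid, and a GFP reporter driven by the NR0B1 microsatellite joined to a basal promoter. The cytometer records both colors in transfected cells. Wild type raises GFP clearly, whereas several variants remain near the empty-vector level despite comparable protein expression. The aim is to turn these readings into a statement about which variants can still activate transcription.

Start with what produces the signal. GFP depends on the variant, its promoter context and plasmid delivery. Dividing by mCherry corrects for delivery. Dividing again by the empty-vector ratio corrects for basal output and gives fold induction, F. Subtracting baseline and scaling gives A = (F_variant − 1)/(F_wild-type − 1).

Context would cancel from A only if it scaled mutant and wild-type responses equally. It need not do so. A weakened domain can give A near zero on an isolated repeat and near one on the native promoter, possibly with help from neighboring factors. Changing the detector cannot remove that dependence.

It follows that one context cannot establish inactivity. Build a second GFP reporter from about 1.6 kb of native NR0B1 promoter, retaining the same repeat and the start site. Calculate A separately on both for every variant, using EWS-deletion replicates to define failure. One failure means context-dependent, and two mean inactive in these assays. Repeat-free versions test microsatellite dependence.

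Endogenous activity may fall between the readings, so check by depletion and rescue across many genes. Evidence for the split comes from a single mutant, and its frequency is unknown.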